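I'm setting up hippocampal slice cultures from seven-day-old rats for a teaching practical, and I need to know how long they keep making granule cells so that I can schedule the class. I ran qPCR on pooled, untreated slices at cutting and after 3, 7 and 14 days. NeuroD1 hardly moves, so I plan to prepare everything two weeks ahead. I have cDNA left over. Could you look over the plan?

Hold off on that schedule. In cultured mouse slices, bulk NeuroD1 can stay level for two weeks while granule cell production drops about 90%, despite its stage specificity in vivo. Yours may do likewise.

Run the leftover cDNA for DCX and Hes5, relative to the freshly cut sample. In untreated mouse slices, expect both to roughly halve by day 3 and later reach 20–30%. Rats may differ, so check by giving sister slices BrdU for 48 hours from day 0 or 7 and counting BrdU/Prox1 cells 14 days later.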